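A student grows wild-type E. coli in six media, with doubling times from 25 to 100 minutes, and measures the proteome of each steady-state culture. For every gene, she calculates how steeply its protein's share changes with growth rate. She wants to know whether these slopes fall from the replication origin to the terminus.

**Can her six cultures settle the matter?**

No. Her slopes carry her experiment's errors and the effects of her chosen media. Many would change sign in another laboratory, and the chromosome-wide trend could vanish or reverse.

**What should she plot against position?**

She should plot a consensus from every wild-type, steady-state dataset covering at least a twofold range of growth rates, ideally totaling dozens of conditions. After matching genes and converting to copy fractions, she regresses ln(fraction) on growth rate within each dataset, so laboratory offsets cannot mimic growth effects. Each fit needs at least three conditions and yields a slope k and standard error SE. Genes present in most datasets receive the value Σ(k/SE²)/Σ(1/SE²).

**How can she tell whether noise still weakens the trend?**

She draws about 100 random subsets of conditions at each of several sizes, rebuilds the consensus, and plots its correlation with position against subset size. If the correlation is still strengthening at full size, she is probably underestimating it.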